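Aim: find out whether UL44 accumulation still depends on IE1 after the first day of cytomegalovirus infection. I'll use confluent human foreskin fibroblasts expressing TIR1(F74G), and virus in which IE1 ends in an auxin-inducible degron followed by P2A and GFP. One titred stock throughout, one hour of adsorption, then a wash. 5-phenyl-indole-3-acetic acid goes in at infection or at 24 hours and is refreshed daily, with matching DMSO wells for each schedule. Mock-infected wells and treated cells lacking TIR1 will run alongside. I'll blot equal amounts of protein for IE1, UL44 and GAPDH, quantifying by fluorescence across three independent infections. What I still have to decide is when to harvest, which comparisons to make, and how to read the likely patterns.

UL44 made during the first day can persist after IE1 is removed, so the informative quantity is its subsequent increase. A substantial band after late treatment could be entirely old protein, which makes a 24-hour baseline essential.

The tag could impair IE1 or disturb IE2. However, the IE1 C terminus is encoded by exon 4, which IE2 does not use, and P2A releases most of the GFP. The same tagged virus is also present in treated and DMSO wells. A defect would have to largely disable IE1 or markedly delay infection to undermine the comparison. That is unlikely if UL44 rises on schedule in DMSO and responds to treatment from infection.

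Multiplicity matters more to interpretation, because the need for IE1 is strongest at low multiplicity and is largely bypassed at high multiplicity. Treatment from infection supplies the necessary check: if it leaves UL44 unchanged despite good depletion, a negative late result says nothing about timing.

Suitable harvests are 24 hours, just before addition, then 48 and 72 hours, with an extra sample at about 27 to 30 hours to confirm prompt IE1 loss. Later samples increasingly include secondary infection. Each schedule should be compared with its own DMSO wells at the same harvest, using UL44 normalised to GAPDH and, for late treatment, the gain since 24 hours. Mock wells establish band specificity, and cells lacking TIR1 should retain both proteins. Early treatment should reduce or delay UL44 at low multiplicity. If late treatment also flattens or slows its rise, IE1 still contributes after the first day, directly or indirectly. If UL44 instead tracks DMSO despite prompt depletion, while early treatment suppresses it, the requirement is largely confined to the first day. If substantial IE1 remains, unchanged UL44 is inconclusive.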